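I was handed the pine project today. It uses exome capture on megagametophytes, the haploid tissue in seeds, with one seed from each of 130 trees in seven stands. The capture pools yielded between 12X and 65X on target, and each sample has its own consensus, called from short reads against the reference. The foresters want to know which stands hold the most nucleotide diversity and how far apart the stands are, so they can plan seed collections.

I should base the estimates on the deeply sequenced samples and let each keep its own gaps. Capture changes which regions get read, but divergent reads still map less well, and a caller with little evidence tends toward the reference. A stand from a weak pool could therefore look genetically poor.

My reflex would be to demand calls in 95% of trees. But the positions that drop out are disproportionately polymorphic, so the samples might end up agreeing just because I had thrown away their differences. Here is my order of work.

1. In each sample, I'll exclude reads below mapping quality 20, calls below quality 30, heterozygous calls, bases within 5 bp of indels, and long tracts shared with relatives.
2. I'll compute each pair's distance as mismatches over target bases called in both, invariant bases included.
3. I'll plot on-target depth against distance to the reference and mean distance to a fixed panel. The panel must be about equally related to all stands, or ancestry could pass for a depth effect.
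4. I'll set the cutoff where distance stops climbing appreciably. The evidence for this approach is narrow and comes from whole genomes, so my own plot has to decide.
5. With the samples that pass, I'll average within stands for π and across stands for Dxy, by linkage group, repeating without any admixed tracts or known inversions.
6. Where fewer than two pass, I'll express that stand's π relative to similar-depth samples from one well-sampled stand, on identical targets.
7. I'll plot again. If the leftover trend rivals the stand differences, I'll fit a curve f and multiply distances by f(standard depth)/f(observed depth).

If anyone wants a completeness filter, I'll tighten it gradually while watching polymorphic sites, π and reference distance. Falling per-site values would mean it is stripping variation. My report will emphasize relative diversity, since even the best samples may read low.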